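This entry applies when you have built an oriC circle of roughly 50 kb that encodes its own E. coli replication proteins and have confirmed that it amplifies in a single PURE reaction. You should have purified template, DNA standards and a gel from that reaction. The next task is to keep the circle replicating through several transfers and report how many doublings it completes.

1. Confirm sufficient expression by supplementing purified proteins on the full circle, because small reporters hide shortages.
2. Include inward-facing ter sites around oriC, Tus, RecG, RecJ and exonucleases I, III and V. These limit aberrant products, although smaller circles can still appear and outgrow yours.
3. **Put 8% (w/v) dextran 200,000 in both reaction and outer buffer, every round.** Smaller circles probably form by breakage and religation during incubation. Limiting their formation can make droplets unnecessary, even with shared proteins.
4. Dialyze 10 µl containing 50 pM template against 150 µl (6–8 kDa membrane) to replenish substrates, shaking for nine hours at 37°C.
5. Finish intermediates so they migrate as circles. Dilute an aliquot fivefold into replication buffer with supercoiling and repair enzymes and RNase A for 15 minutes at 37°C.
6. Quantify full-length supercoils on 0.5% agarose. Dilute the unpurified reaction by output/input to restore the starting concentration, and sum log2(output/input) for doublings.
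7. Run three or more dextran-free rounds alongside, since differences emerge late and evidence covers only short series. Sequence the endpoint, because gels miss mutations.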